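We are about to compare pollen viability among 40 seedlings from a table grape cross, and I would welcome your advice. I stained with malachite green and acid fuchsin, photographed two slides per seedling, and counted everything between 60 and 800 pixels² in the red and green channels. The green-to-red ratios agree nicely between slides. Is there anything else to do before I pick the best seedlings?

Your red counts come from whole grains, but your green counts come from stained cytoplasm, including small globules that viable grains of certain genotypes seem to expel. Those seedlings score too high on both slides alike. Keep red's minimum below your smallest aborted grains, and raise green's to just short of the smallest viable grain in the family. Minimums of 60 and 100 pixels², respectively, have suited grapevine, but measure for your optics. Then recount, confirm that only globules dropped out, and judge the correction against manual counts for each seedling before selecting.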